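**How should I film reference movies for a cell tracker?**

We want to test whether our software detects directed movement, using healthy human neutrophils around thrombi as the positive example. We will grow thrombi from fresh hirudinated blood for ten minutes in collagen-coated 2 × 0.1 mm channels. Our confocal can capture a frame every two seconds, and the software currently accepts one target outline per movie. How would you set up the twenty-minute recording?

**Best answer**

Losing cells between frames is the usual fear, but a crawling neutrophil covers only a small fraction of its length in two seconds.

I would think harder about that single outline, because it invites you to hold still a target that is normally growing. When cells respond to something a target gives off as it grows, halting growth can remove the cue while leaving the object in plain view.

Here the target is a thrombus fed by passing platelets. It probably releases attractants that flow draws into a downstream plume, which neutrophils climb. If you froze its shape by switching to buffer or stopping the pump, your positive example would lack direction, and you might reject a tracker that was reporting the truth.

Formed thrombi are not enough. Healthy neutrophils crawl upstream while blood flows and thrombi grow, and either washout or stopped flow slows them and removes that preference. Add 1 µM DiOC6 and 2 µg/mL Hoechst directly to the blood, and perfuse at 100 s⁻¹ through both growth and recording. In your channel that is 20 µL/min, so load 0.6 mL plus dead volume. Confirm the upstream bias with some hand-traced tracks before calling a movie positive, and change the software to accept new thrombus outlines at successive times.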